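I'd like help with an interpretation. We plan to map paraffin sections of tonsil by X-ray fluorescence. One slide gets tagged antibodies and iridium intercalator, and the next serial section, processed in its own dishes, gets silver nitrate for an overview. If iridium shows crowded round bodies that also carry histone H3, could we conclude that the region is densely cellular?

Yes, once you have asked what any pair of stains invites: could they deposit together and imitate a structure? Silver nitrate applied after iridium intercalator can do so, for unknown reasons, leaving flakes of both metals that pass for nuclei.

That requires both reagents to reach one specimen. Yours are on different slides and share no dishes, so the iridium section is already free of silver stain. Agreement with histone H3 also supports reading the bodies as nuclei. Segment them as usual, count them per unit area, and report the crowding, using the neighbouring silver section for orientation.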